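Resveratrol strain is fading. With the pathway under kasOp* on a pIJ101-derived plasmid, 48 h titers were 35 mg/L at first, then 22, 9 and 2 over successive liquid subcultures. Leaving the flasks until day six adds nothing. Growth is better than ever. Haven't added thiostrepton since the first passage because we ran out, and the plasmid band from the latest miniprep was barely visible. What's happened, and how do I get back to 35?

You've almost certainly lost the plasmid. Without thiostrepton, plasmid-free cells outgrew the producers, which explains the better growth, faint band and falling titer.

Get more thiostrepton and streak your earliest frozen stock on 50 µg/mL, or retransform if you have none. Check several colonies by plasmid digest and titer, since these plasmids can also rearrange. Freeze single-use aliquots of one that makes about 35 mg/L, and start every run from those, with 5 to 10 µg/mL in liquid.

Until the antibiotic arrives, going from the early stock through one short seed should recover much of the titer. If loss recurs, move the pathway to an integrating vector such as pSET152, which is stable without selection, although fewer copies may lower output.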